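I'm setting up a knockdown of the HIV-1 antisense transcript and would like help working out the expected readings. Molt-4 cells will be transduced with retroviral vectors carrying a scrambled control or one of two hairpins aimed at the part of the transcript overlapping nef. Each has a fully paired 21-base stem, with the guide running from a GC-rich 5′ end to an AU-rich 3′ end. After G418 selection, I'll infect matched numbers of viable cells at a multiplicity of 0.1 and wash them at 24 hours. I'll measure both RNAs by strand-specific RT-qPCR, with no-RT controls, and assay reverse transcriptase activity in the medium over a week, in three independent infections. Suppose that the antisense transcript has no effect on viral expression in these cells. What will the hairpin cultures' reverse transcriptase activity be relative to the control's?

The scrambled control matches vector exposure, selection and hairpin expression, so those effects should largely cancel. It does not match what the other strand of each hairpin can target. The intended guide is complementary to the antisense transcript, which makes its fully paired passenger complementary to viral sense RNA.

Whether that matters depends on strand loading. Argonaute prefers the strand whose 5′ end is less stably paired. Here the guide begins at the GC-rich end, while the passenger begins at the AU-rich end, so both designs favour the passenger. Dicer's exact cleavage position and local target structure could moderate the effect, but passenger activity is unlikely to be minor.

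The nef region is present in genomic RNA and essentially all spliced viral mRNAs, so cleavage there reduces virus production broadly. At a multiplicity of 0.1, several rounds of spread over a week can compound even modest inhibition. Agreement between the two hairpins offers no protection because they share the bias. Strand-specific RT-qPCR would show reduced sense RNA, perhaps with reduced antisense RNA simply because fewer cells are infected, falsely suggesting that the antisense transcript supports replication.

Reverse transcriptase activity will therefore most likely be lower in both hairpin cultures than in the control, with the gap widening during spread, even though the antisense transcript has no role. The size cannot be predicted from the design alone. The hairpins should be redesigned with an AU-rich guide 5′ end and passenger mismatches that prevent sense RNA cleavage, then checked against reporters carrying the target in each orientation.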